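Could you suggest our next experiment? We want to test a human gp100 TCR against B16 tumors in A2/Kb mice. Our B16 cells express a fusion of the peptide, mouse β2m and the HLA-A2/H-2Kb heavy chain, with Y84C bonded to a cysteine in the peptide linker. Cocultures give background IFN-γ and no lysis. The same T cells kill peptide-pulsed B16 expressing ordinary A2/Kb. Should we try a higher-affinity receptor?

This pattern arises when competent T cells meet a construct that does not display the epitope in a recognizable form. Your pulsed targets show that the receptor works. Chimeric trimers combining mouse β2m with either your disulfide trap or Y84A can be entirely silent, so rebuild the target.

1. Place the gp100 epitope immediately after the human β2m leader. Follow it with 15 glycine-serine residues without cysteine, mature human β2m, 20 more glycine-serine residues and the membrane-anchored chimera.
2. In that heavy chain, restore tyrosine 84 and add H74L, using mature numbering.
3. Make the same molecule with an unrelated peptide, and verify surface human β2m on both lines.
4. Repeat the lysis and IFN-γ assays beside your pulsed targets, reading some supernatant neat.

Treat this as the best-supported first attempt, since it has little testing across epitopes. Mouse β2m might destabilize the human domains, or the groove changes might disturb presentation, and H74L may prove unnecessary. If the new line is also negative, test those variables individually and select by peptide-specific response.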